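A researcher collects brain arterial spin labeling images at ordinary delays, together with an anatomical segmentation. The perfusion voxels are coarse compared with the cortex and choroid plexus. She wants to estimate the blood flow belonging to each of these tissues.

1. What should she fit?

She should regress the difference signal on gray matter, white matter and cerebrospinal fluid fractions within 5×5 neighborhoods, counting plexus as gray, then quantify flow from the gray coefficient.

2. Why are two tissues insufficient?

Label also persists in fluid. Ignoring it raises cortical signal by roughly 10% and plexus signal by roughly 30%. Evidence for these sizes is limited, so she should compare both fits.

3. Does the fluid coefficient measure exchange with blood?

It does not, because it also captures arteries crossing the fluid spaces.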